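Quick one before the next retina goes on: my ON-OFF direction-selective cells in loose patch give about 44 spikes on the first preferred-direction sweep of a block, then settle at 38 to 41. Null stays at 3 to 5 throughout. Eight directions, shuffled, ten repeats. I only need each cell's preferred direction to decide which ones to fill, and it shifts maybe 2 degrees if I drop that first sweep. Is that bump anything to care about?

No, that bump is nothing to worry about, so put the next retina on. A first sweep about 10% above the rest is what you'd expect from mild adaptation after a rest between blocks, and three to six extra spikes is not far outside ordinary trial-to-trial scatter anyway. The response then holds steady and the null stays put, which is how a healthy cell with a stable seal behaves.

With roughly 40 spikes in the preferred direction and 4 in the null, your direction selectivity index is about 0.82, taken as the difference over the sum. Averaged across ten repeats, the first sweep adds only about half a spike to the preferred mean. The 2 degree shift is tiny beside the 90 degrees separating the four ON-OFF subtypes, so it won't change which cells you fill.

Keep all the sweeps, take the angle of the vector sum across the eight directions, and treat every cell the same way. There's no need to change the protocol or redo anything you've already recorded. If you ever want to compare absolute response sizes, say before and after a drug, you could open each block with a couple of throwaway sweeps, but choosing cells doesn't call for it.

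If anything, you could save some time. With tuning this strong, three to five repeats will usually give you the preferred direction, leaving longer for the fills. You can check that on your existing cells by comparing the angle from the first three repeats with the one from all ten.

As you mount the next piece, note which eye it came from and where dorsal and nasal lie relative to the stimulus. A rotated or mirrored mount can cost you far more than 2 degrees, and it's hard to reconstruct once the tissue is fixed.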